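Pale halos surround the veins of Arabidopsis plants engineered to make a bleaching RNA there. They seem to measure spread between neighbouring cells, yet persist in mutants whose cell-to-cell transport is impaired. The RNA probably gets around the defect through sap and through channels that the mutation affects less.

In mammalian cells, the fading of labelled cargo from the Golgi seems to measure sorting for export. It can continue when sorting fails, because tubules haul cargo out along microtubules. Both observations show that something happened while leaving the route unknown.

**Worked case**

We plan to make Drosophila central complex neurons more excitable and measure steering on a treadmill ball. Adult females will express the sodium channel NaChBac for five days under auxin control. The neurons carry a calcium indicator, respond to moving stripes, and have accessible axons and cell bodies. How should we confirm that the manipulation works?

The convenient choice, axonal calcium, is again an endpoint reachable by several routes. Where one route compensates for another, the endpoint understates the damage. Calcium would be our halo or fading Golgi, spikes the route we assume, and the channel's slow depolarisations a possible detour. We might then attribute altered steering to extra firing in cells that fire less.

In these neurons that is only a suspicion, since NaChBac does excite some cell types. In Kenyon cells, however, four days of expression leaves axonal and dendritic calcium normal and spiking nearly abolished, probably through this detour and local compensation.

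Settle it with whole-cell recordings on day five. Use about ten cells per group, with identically induced controls, and adjust one-second current steps until controls fire reliably. Count fast spikes separately from plateaus exceeding 100 ms. Successful activation should give more spikes at the same current. If patching is impossible, image all the cell bodies, treating this as provisional in a new cell type.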